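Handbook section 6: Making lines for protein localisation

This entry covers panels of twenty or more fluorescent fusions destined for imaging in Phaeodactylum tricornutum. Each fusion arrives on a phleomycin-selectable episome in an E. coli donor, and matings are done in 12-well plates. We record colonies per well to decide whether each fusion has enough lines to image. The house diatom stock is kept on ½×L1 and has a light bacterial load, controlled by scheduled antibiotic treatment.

Colony counts depend on what the diatoms grew on before they met the donor. Cells raised on agar containing 5% LB give about double the exconjugants of the same number raised on plain ½×L1, and a four-day harvest is about twice as large. Leaving LB out to starve our few resident bacteria therefore sacrifices lines.

1. **Fill the wells with supplemented agar.** Sterilise 10 g agar in 450 mL water by autoclaving, then add 50 mL LB and 500 mL sterile L1 at 50°C. Recipients will both grow and mate on this surface.
2. **Seed 4 × 10⁷ diatoms per well one day ahead.** Keep them illuminated at 18°C. Up to four days works similarly if you halve the inoculum for each added day to allow for growth.
3. **Inspect a spare well microscopically.** The advice assumes that bacteria remain sparse. If they are abundant, treat the stock and then compare both agars at equal diatom density. Compare them for new strains too, as the evidence covers only one.
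4. **Add 50 µL of donor per well.** Grow it to OD600 0.8–1.0 and concentrate it a hundredfold first. Let the overlay dry, because transfer needs cell contact.
5. **Reserve two control wells.** One receives no donor and tests the selection. The other receives a vector with no maintenance region and should yield at most a hundredth as many colonies.
6. **Mate at 30°C in darkness for 90 minutes, then allow two days in the light at 18°C.** Very few colonies appear without recovery.
7. **Spread each well on ½×L1 agar with 20 µg/mL phleomycin.** Count after 7–10 days. Expect around 200 colonies, and investigate wells that fall far short.
8. **Validate before imaging.** Passage the lines, check on LB at 37°C that donors are gone, and transform extracted DNA into E. coli, since resistance alone does not establish an intact episome.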